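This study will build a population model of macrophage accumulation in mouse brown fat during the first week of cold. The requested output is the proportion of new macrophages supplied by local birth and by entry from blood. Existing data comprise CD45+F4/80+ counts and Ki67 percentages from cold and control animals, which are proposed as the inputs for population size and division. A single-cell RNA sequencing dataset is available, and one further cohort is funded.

Step 1. We will establish which cells are cycling before fitting any division term. F4/80 also marks the monocyte-derived dendritic cells that expand in cold, so the proposed inputs could credit their division to macrophages and understate recruitment. In the new cohort, we will exclude eosinophils and monocytes, define macrophages as CD64+MerTK+, and identify CD11c+MHCII+ dendritic cells among the rest. CD11b and CD209a will resolve the monocyte-derived subset.

Step 2. We will map Adgre1, which encodes F4/80, alongside Mki67, Top2a and Birc5 in the sequencing data. Annotation will use Cd209a and Itgam for monocyte-derived dendritic cells, high Irf8 for type 1 dendritic cells, Folr2 and Mrc1 for resident macrophages, and Trem2 and Gpnmb for lipid-handling macrophages.

Step 3. We will measure each subset's count per depot, share of the F4/80+ gate (w) and cycling fraction (p) in both conditions. The pooled fraction is P = Σ(w × p), and each subset contributes w × p / P of the cycling cells.

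Step 4. We will back-gate cycling events onto the identity markers and confirm them with a two-hour EdU pulse around days three to four. The model will include cold-induced macrophage division only if labelling rises after dendritic cells are excluded.

Step 5. We will fit the model to macrophage-specific measurements, reporting ranges across assumed S-phase durations and loss rates. Entry from blood will be described as inferred. Monocyte fate mapping could test it later, but only with identity markers, since monocytes generate both cell types.

Step 6. We will report the older counts and percentages as "F4/80+ myeloid cells" and keep them out of the macrophage estimates.

We expect dendritic cells to supply most of the cycling signal. That expectation comes from transcripts in one depot at one time point, without direct flow confirmation, so any macrophage division we measure will be retained.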